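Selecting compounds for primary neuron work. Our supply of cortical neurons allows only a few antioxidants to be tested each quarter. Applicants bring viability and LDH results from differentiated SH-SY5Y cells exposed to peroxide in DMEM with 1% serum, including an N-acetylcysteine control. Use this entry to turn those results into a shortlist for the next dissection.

1. Retest negatives in Neurobasal before excluding them. One day ahead, change cells into phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27, antibiotics and no serum. This can uncover protection that DMEM with 1% serum hides, without any compound pretreatment. Keep parallel DMEM wells, because the supporting evidence is narrow and needs local confirmation.
2. Include 5 µM carnosic acid beside 1 mM N-acetylcysteine. The latter succeeds in both media and therefore cannot warn of a missed candidate. If carnosic acid fails in Neurobasal, examine its stock and the injury severity.
3. Establish peroxide and compound toxicity curves in each medium, since both can shift. Include equally damaging peroxide doses so that the room for rescue is comparable.
4. Apply compounds with peroxide for 24 hours at finely spaced concentrations, as protective windows are narrow.
5. Read WST-1 and LDH, using cell-free wells to catch interference. Test the compound-by-medium interaction, because significance in just one medium does not establish a difference.
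6. Shortlist compounds active in either medium. Keep double negatives in reserve, since some may still protect primary neurons.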